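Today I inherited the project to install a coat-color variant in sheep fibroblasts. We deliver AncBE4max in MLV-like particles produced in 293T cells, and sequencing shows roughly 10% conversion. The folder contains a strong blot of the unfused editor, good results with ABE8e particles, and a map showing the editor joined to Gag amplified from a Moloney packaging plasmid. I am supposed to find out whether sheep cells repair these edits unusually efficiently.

That Gag came straight from viral sequence, so it still has its native codons. It is translated in one piece with the editor and could be restricting supply. The unfused blot cannot exclude this, and ABE8e may be fast enough to hide sparse loading. I should test packaging before studying repair.

I will order Gag with identical amino acids and human-optimized codons, since human cells make the particles. Everything else in the fusion stays, as does the helper. I will produce both versions together, using 1,125 ng fusion, 3,375 ng helper, 400 ng envelope and 4,400 ng guide plasmid per 75 cm² flask.

Cas9 and p30 ELISAs will give me editor per unit of capsid. After dose curves, I will compare equal doses site by site at several targets, because I cannot assume a benefit in sheep.

More cargo with more editing would implicate supply. Unchanged cargo would send me to fusion expression and the fusion-to-helper ratio. Extra cargo without extra editing would justify examining repair, alongside guide loading, release and deaminase activity.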